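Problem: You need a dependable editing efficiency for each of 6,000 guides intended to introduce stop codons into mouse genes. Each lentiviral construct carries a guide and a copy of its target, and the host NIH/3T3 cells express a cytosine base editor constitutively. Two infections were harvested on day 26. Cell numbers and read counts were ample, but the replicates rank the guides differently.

Possible cause: The harvest was too late. Edits are permanent, but cells with little editor activity may outgrow edited cells. From about three weeks, editing can fall and replicates can separate. Extra coverage limits drift but cannot stop selection.

Remedy:

1. Repeat both infections at about 800 cells per construct. Collect main samples on days 10, 14 and 17, with checks on days 3, 6, 21 and 27.
2. Retain guides with at least 100 reads in every sample compared.
3. Plot mean C-to-T editing at protospacer positions 4–8 by day. Select consecutive days near the maximum where replicates and neighboring harvests agree. Discard later days once editing or agreement drops.
4. For each replicate, guide and position, divide summed edited reads by summed total reads over those days.
5. Check correlation and mean squared differences before merging replicates.
6. Correct for lentiviral recombination by dividing by each guide's correctly paired fraction, measured by sequencing guides and targets together early on.

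This timing rests on one human cell line, so let your fibroblast curve decide the final days.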